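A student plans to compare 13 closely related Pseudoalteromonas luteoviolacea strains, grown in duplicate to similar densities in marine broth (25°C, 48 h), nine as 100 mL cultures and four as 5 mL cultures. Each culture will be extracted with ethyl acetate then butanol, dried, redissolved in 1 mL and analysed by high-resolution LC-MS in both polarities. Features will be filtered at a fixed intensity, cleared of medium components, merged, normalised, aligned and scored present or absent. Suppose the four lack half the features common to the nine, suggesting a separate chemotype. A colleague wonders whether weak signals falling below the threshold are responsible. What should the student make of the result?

She should not claim a separate chemotype, because the split coincides exactly with culture volume. At similar densities, 5 mL supplies about one twentieth as much material as 100 mL, yet every extract ends up in 1 mL. Any feature less than roughly twenty times the threshold in the large cultures would therefore disappear in the small ones, which could easily account for half the features. Normalising after filtering cannot restore them, and duplicates share the bias.

She should regrow all 13 at one volume, which also equalises aeration. Meanwhile, she can dilute the nine extracts twentyfold and rerun them. If the same features vanish, the colleague's explanation is sufficient.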